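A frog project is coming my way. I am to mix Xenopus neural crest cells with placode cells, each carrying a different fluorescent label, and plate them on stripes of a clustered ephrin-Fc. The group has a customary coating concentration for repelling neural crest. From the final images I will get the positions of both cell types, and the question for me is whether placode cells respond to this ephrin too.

It is tempting to treat crest avoidance as my positive control and read evenly scattered placode cells as a no. But avoidance would show only that the dose suffices for crest. In embryonic mouse forebrain cultures, striatal neurons look indifferent on an EphB1-Fc coating that repels interneurons, then accumulate on a stronger one. I don't know that frog cells do this with an ephrin, so I have to test it.

I'll set a dose series beside the customary coating, increasing ephrin and clustering antibody together. Fivefold more ligand works in the mouse case, but I can't assume it will be enough here. Each dose gets Fc alone at matching molarity and antibody. I'll score the two colours separately and correct for stripe area.

If placode cells stay even throughout, I'll write "no preference at these doses" and compare a downstream signal on and off stripes. If they gather, I'd need a separate motility test before saying anything about stopping. A shift in the controls would make me suspect the coating. If a preference appears only at a higher dose with even controls, that becomes my working coating.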